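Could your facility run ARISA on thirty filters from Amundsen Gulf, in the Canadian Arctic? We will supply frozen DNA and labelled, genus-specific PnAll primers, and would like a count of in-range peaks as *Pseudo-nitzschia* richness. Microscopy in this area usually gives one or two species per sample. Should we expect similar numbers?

We can, but you are relying on a primer pair alone to establish identity in a distinctive flora. Markers often turn out to be shared with populations that nobody checked. The OX40-Cre mouse, a tool for altering T cells, also alters skin cells, whose effects then get assigned to the wrong lineage. Your equivalent is other polar diatoms, so expect some counts to run high. One false species would inflate your richness by 50–100%, and could pass for diversity that microscopy missed.

PnAll commonly amplifies *Fragilariopsis oceanica* in Arctic samples, at an in-range 190 bp, and unidentified peaks may also lie outside your genus. Please send sequenced products for size calibration. We'll count only confirmed targets, list 190 bp separately, and include unassigned peaks in an upper estimate until they are sequenced.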